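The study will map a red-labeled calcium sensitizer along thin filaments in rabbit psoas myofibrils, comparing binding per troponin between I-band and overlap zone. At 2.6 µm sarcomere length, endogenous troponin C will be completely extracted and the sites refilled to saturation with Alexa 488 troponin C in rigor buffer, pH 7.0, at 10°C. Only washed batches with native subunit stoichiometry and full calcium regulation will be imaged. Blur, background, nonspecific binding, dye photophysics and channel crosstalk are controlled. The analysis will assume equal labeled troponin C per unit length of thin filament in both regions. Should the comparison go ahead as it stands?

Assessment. The comparison depends on whether anything besides sensitizer affinity could make the red-to-green ratio differ between regions. Geometry comes first. With thick filaments about 1.6 µm long and psoas thin filaments about 1.1 µm, a 2.6 µm sarcomere leaves roughly 0.5 µm of each thin filament in the I-band and 0.6 µm in overlap. Troponin repeats about every 38.5 nm through both, so the underlying density of sites is equal.

Uneven loading is the strongest candidate. Rigor cross-bridges activate the thin filament in the overlap zone and can alter how quickly and tightly troponin subunits bind there. A brief or partial exchange could therefore print the cross-bridge pattern onto the label. Here, however, endogenous troponin C is removed completely and the vacancies are filled to saturation. Different rates then determine only which region fills first, and no unlabeled native pool remains to occupy one region preferentially.

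Selective loss during washing could recreate the imbalance, since troponin C may be held less firmly away from cross-bridges. Yet the batches are accepted as washed preparations with native stoichiometry and full calcium regulation. Because the I-band holds nearly half the sites, substantial depletion there would lower total troponin C noticeably. Excess protein stuck elsewhere could conceal that deficit, but nonspecific binding is controlled, as are the dye effects that could make equal occupancy appear unequal.

Finally, rigor attachment may change troponin C conformation and thereby increase sensitizer binding in the overlap zone. That would be a real difference in binding per troponin under the chosen conditions, which is the quantity being sought. It would leave the number of troponins per unit length unchanged and so does not threaten the denominator.

Equal labeled troponin C per unit length is thus well supported by both filament structure and the preparation. Confidence is high that any remaining imbalance is too small to mislead, and the comparison should go ahead as designed.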